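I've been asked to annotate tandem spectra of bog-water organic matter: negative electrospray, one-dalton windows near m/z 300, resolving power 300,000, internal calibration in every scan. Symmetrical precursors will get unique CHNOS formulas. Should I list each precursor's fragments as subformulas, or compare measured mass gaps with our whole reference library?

Mass drift is the obvious worry, but internal calibration covers that. What bothers me is that identity rests on one coordinate in a crowded mixture. Things that coincide there get counted as whichever was expected. In lipid-attachment assays, a soluble intermediate of the protein LC3B can run with the product on a gel and inflate the yield.

My band is a peak about 1 mDa wide. Subformulas can only agree with its assignment, so I'd underestimate elemental diversity and perhaps overcredit sulfur.

I'll use the library. A symmetrical peak, especially one assigned CHOS, can conceal P-, Cl- or F-containing ions as well as isomers. I'll make sure the negative-mode losses include those elements, match measured differences at ±0.2 mDa initially, and inspect contradictions before any subformula filter. Where they recur more often than decoy matches, I'll flag the peak as possibly mixed, reassign with the extra elements, and seek confirmation at higher resolution.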